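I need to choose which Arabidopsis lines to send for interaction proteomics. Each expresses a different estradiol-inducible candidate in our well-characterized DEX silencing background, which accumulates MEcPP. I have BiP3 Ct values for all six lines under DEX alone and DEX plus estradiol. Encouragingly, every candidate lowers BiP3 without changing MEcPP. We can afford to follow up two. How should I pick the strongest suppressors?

Hold the shipment, because all six could be inactive. Estradiol can dampen BiP3 in the silencing parent itself, with silencing and MEcPP unaffected. Support is limited, so check its size under your conditions.

Rerun the candidates beside that parent, all on DEX with estradiol or vehicle, even if this displaces unstressed controls. Using Ct(reference) − Ct(BiP3), find each line's mean change with estradiol and subtract the parent's change. This subtraction preserves the ranking but reveals whether anything outperforms estradiol alone. Send only candidates whose genotype × estradiol confidence intervals, adjusted for six comparisons, lie below zero.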